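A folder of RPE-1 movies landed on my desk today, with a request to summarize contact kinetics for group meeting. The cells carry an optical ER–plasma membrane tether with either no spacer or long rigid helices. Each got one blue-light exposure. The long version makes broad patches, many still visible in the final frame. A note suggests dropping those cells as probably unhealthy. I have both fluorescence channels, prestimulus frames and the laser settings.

I should not discard cells for doing what this construct is expected to do. A longer rigid spacer gives earlier contact formation, broader patches, slower dissolution and more residual area. Removing persistent cells would select away that effect, and I would miss it entirely if I assumed that short tethers hold best through higher local concentration.

I will judge health independently of contacts. Overexpression can also broaden patches, so I will compare cells with similar prestimulus expression and identical laser settings.

My masks will come from the plasma membrane channel, top-hat filtered and Otsu thresholded, with pre-existing intracellular spots removed. I expect contact size to differ much more than density.

For area fraction, onset gets A₀ + ΔA(1 − exp(−k_on·t)), and decay gets P + (A_peak − P)exp(−k_off·t) with an unconstrained plateau. My slide will show both half-times, ln2/k, beside the leftover fraction, (P − A₀)/(A_peak − A₀).

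Where a tail still slopes, P is poorly determined, and I will request longer recordings. A patch in the final frame does not establish irreversibility.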